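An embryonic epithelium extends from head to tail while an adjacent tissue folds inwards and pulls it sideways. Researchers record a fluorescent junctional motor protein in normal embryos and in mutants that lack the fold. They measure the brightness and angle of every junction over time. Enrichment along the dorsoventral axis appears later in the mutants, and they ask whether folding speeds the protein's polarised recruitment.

Such curves are produced jointly by protein accumulating on certain junctions and by tissue movement turning those junctions.

**1. Why might the mutants lag even if recruitment is normal?**

Without the pull, their enriched junctions may stay oblique. The axis score equals A·cos2δ, where A is polarity amplitude and δ is deviation from dorsoventral. A cell tilted by 30° loses half its score with no loss of protein.

**2. What should be calculated instead?**

Fit I(θ) = m + a·cos2θ + b·sin2θ to each cell, with θ taken from the head-to-tail axis. Obtain A = √(a² + b²) and δ = ½·atan2(−b, −a) before averaging, or differently oriented cells will cancel. Compare A and dA/dt across synchronised embryos, then compare |δ| on its own.

**3. What follows if only |δ| differs?**

The lag points to alignment, although small recruitment effects within the confidence intervals remain possible. Evidence from different laboratories conflicts, so check any new tissue by asking whether junctions gain density faster during stretching than unstretched ones of the same stage.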